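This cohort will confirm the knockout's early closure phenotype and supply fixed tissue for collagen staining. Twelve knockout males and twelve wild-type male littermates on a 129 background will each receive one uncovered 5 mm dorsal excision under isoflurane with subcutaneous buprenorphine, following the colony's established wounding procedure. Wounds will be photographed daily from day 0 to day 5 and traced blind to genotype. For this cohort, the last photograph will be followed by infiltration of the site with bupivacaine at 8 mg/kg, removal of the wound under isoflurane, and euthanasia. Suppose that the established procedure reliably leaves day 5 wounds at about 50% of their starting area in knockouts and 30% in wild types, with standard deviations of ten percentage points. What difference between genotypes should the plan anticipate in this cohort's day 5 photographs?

The established figures describe area remaining, so the knockouts are the slower healers, with about half the wound still open against 30% in wild types. I can carry that gap over to this cohort provided that nothing new acts on the wounds before they are measured.

The addition is bupivacaine. Infiltration can swell tissue and distort a wound margin, and local anesthetics can influence repair, but here it is given after the last photograph. It cannot alter an image already taken, and the minutes before excision are too few for appreciable change in deposited collagen. Isoflurane and buprenorphine are given at wounding, when they could matter, but they belong to the procedure that produced the 50% and 30% figures, so any effects are already included.

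Do the photographs themselves give me a reason to expect something different? Uncovered mouse wounds close largely by contraction, and a scab can obscure the epithelial edge. That limits what I could say about mechanism, but it applies equally to the colony's earlier wounds. Blind tracing keeps ambiguous margins from being read in the expected direction, and male littermates limit differences in sex and background. Tissue is collected only after the final image, so harvesting removes no animals from the comparison.

That leaves ordinary sampling variation. With one wound per mouse, twelve mice per group and a standard deviation of ten points, the standard error of the difference is ten times the square root of two twelfths, or about 4.1 points. A twenty-point gap is nearly five standard errors, so I would be very likely to detect it, even though a few individual wounds may overlap between genotypes.

I would proceed unchanged and anticipate knockout wounds about 20 percentage points more open on day 5, at roughly 50% of starting area versus 30%. If the established values hold, about nineteen cohorts in twenty would give a difference between 12 and 28 points.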